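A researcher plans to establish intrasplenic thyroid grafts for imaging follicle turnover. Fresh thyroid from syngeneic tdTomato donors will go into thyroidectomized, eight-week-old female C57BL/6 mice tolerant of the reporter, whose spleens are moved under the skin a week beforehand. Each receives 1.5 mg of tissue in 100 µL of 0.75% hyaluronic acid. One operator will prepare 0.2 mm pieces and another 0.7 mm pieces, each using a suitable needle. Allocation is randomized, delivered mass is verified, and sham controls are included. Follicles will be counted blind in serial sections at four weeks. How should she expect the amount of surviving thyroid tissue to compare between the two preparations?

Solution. Start with oxygen, since grafts depend on diffusion until vessels connect. The usual allowance of about 0.15 mm would supply a 0.2 mm piece throughout and leave roughly a fifth of a 0.7 mm cube at risk. That allowance, however, describes densely cellular tissue. Much of the thyroid is colloid, which consumes no oxygen, and the spleen is a richly perfused bed. The penalty for larger pieces should therefore be modest.

Next consider what cutting destroys. Thyroid is built from closed epithelial spheres, and a blade passing through one opens it and spills its colloid. For follicle diameter d and cube width L, the fraction escaping the cuts is approximately (1 − d/L) cubed. Assuming 0.06 mm follicles gives about 34% intact at 0.2 mm and 76% at 0.7 mm. Even subtracting the entire threatened core leaves the larger pieces with nearly 60%. Equal delivered mass thus conceals quite unequal numbers of intact follicles, and crushing at the edges would widen the gap.

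Then ask whether regrowth erases that difference. Thyroidectomy raises TSH, and damaged follicles can reseal or reorganise, so some recovery is likely. Both groups receive that stimulus, however, and four weeks is probably too short for the more disrupted preparation to catch up fully. Rejection should favour neither, because the hosts are syngeneic and tolerate the reporter.

Finally, consider delivery. Suitable needles, verified mass and a common carrier remove the main differences at injection, although tiny fragments may wash out of the spleen more readily. Operator is confounded with size, which remains a risk to interpretation, so each person should prepare both sizes.

She should expect more surviving thyroid from the 0.7 mm pieces, because preserving follicles probably outweighs the longer diffusion distance, although results differ between laboratories. The direction is moderately likely, while the size of the advantage is uncertain because it depends on follicle diameter and repair.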